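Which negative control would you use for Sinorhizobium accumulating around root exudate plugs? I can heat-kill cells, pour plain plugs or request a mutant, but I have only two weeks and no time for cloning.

Use plain plugs with the same live cell suspension. They show how much accumulation comes from swimmers simply meeting an agarose surface, and you can start now. Ideally, make them with a mock exudate, meaning collection medium taken through the same incubation, filtration and concentration without plants.

I'd skip heat-killed cells. They can't swim to any plug, so they would look negative whether or not your accumulation is chemotaxis. They may also leave an empty strip beside the plug, probably because filling leaves a stagnant liquid layer that only swimmers cross quickly. Against that baseline, even unresponsive swimmers would look attracted.

For the two weeks, I'd do this:

1. Start the mock collection and fresh cultures today. Use plain buffer plugs until the mock is ready, and match its pH to the exudate.
2. Prepare exudate, mock and positive control plugs from one batch of 2% low-melting agarose. Proline at 1 to 10 mM is a good positive for S. meliloti.
3. Harvest motile cells at OD600 around 0.2 to 0.3, wash gently, and use them within an hour. Check swimming first, because rich medium and late growth can reduce it.
4. Run three slides per condition in mixed order on three separate days. Image immediately and at 10 and 20 minutes, which is too soon for growth on exudate to explain a band.
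5. Divide the density within 200 µm of the plug by that in a distant field, then compare exudate with mock, treating each day as one replicate.

A cheA mutant is the better control if you need to show that accumulation depends on chemotaxis signalling, since exudate could also change swimming speed or stickiness. An existing one needs no cloning, so request it today along with its parent strain, and add the pair in week two if they arrive. Ask specifically for a strain that still swims, as flagellar mutants share the drawbacks of dead cells.

Without the mutant, you can still report exudate-dependent accumulation consistent with chemotaxis. Record a ten-second movie of the band to show that the cells in it are swimming freely.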